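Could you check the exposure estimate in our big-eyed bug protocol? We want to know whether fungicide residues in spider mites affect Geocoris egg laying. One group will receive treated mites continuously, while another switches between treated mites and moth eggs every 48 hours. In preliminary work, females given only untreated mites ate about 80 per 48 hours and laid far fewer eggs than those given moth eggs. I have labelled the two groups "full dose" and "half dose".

Your "half dose" may be closer to one seventh. Bugs living on poor prey stay hungry, whereas egg-fed bugs seem to coast through two lean days and leave most of the mites alone.

1. Calculate relative intake as r × f. Here f, the share of time on mites, is 0.5, and r, the share of mite-only consumption that persists, is provisionally 0.3. Expect about 24 mites per mite period and 15% of the full dose, provided mites are consumed equally completely.
2. Measure r over several pilot cycles, since that value is borrowed from a single different predator and diet. Offer every mite group the same surplus, count survivors at each switch, log predator deaths and subtract losses from bug-free dishes.
3. Run untreated-mite counterparts, eggs alone, no prey, and eggs alternating with no prey. Begin half of each alternating group on eggs.
4. Label the groups by measured intake. A milder effect under alternation could reflect avoidance, so check consumption before claiming tolerance.

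Retain continuous mites as your worst case, and remember that even reduced exposure can do harm.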